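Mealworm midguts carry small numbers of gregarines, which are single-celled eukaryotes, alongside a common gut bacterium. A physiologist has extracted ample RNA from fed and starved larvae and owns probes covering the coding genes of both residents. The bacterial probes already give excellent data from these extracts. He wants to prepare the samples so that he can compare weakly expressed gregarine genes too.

Poly(A)-select an aliquot before capturing gregarine transcripts, and reserve total RNA for the bacterium. Ribosomal molecules vastly outnumber messages, so modest carryover can flood eukaryotic data with multimappers even when bacterial reads are 90% coding.

Counts arise as reads × target-mapped fraction × coding fraction, so divide desired counts by both fractions to obtain depth. The coding term is about 0.5 with selection, but 0.2-0.3 without it, and lowest for scarce targets. Skipping selection thus roughly doubles depth or worse.

Reports conflict, so test your most lightly colonized gut, counting rRNA with multimappers included.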